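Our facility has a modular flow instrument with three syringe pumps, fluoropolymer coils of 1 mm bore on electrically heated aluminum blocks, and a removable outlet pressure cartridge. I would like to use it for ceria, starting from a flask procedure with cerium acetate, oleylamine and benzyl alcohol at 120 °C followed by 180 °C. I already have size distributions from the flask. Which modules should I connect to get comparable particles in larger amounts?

A quick setup would go wrong either by feeding only precursor, which clogs the coil, or by adding water and then holding it liquid under pressure, which may remove its cleaning action. Take the cartridge off and devote a second syringe to water. Whether heat comes from blocks or baths, the water vaporizes, and that vapor is believed to flush the reacting organic droplets through.

Load 0.05 M dried acetate in seven volumes of benzyl alcohol to three of oleylamine. Program 2 mL/min for this and 1.5 mL/min for water, meeting at an unheated junction. Connect three 3 m coils, for 120 °C, 180 °C and cooling respectively. Discharge through a secured line into a vented vessel, shielded inside a hood.

Disregard the software's residence time, which assumes liquid throughout, and inject a tracer instead. Watch the pressure readout and weigh timed samples, since pressure swings and gradual fouling have not been characterized. Under the microscope, look for separate, evenly sized crystals shaped like your flask product and roughly twice as wide.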